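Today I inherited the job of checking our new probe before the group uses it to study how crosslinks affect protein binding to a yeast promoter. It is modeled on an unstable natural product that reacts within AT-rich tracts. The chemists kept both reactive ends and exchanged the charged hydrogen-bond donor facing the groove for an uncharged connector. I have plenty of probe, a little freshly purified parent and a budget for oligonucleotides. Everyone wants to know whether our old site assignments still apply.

I should compare both compounds on sites the parent dislikes as well as the one it favors. My first instinct was to use only the promoter tract, but intact reactive ends do not tell me where the probe will bind.

What was that donor doing? At AT pairs, it was probably stabilizing binding in an electronegative groove. At GC pairs, it was probably running into guanine amino groups. We have thus taken away an advantage at one site and a handicap at another. I see no reason for the two to finish level. The probe might strongly favor GC-centered sites and leave our tract almost untouched.

First, I need matched duplexes with only one possible site apiece. A long AT tract could offer overlapping sites and exaggerate the yield. I will make single and double GC swaps in the middle, at the reacting bases and on either side, since single swaps alone could hide discrimination.

Next, both compounds go across the whole set in one buffer at one pH. A pilot will identify each compound's best duplex, and I will keep exposure below saturation on that one. From denaturing gels I will calculate C/(C + U), where C and U are the crosslinked and uncrosslinked intensities. Because the parent decays, effective doses will differ, so I will compare the order of sites within each compound.

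Then I will depurinate with heat, cleave with piperidine and identify the fragments by mass spectrometry. Samples lacking crosslinks get this treatment too, in case only one strand reacted. Finally, I will check the intact crosslinked duplex's mass gain, which cannot exclude isomers.

Our assignments carry over only if rankings, rejected sites and reacting bases all match. Reversal is sparsely documented and its explanation remains provisional, so I will let these measurements settle it.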